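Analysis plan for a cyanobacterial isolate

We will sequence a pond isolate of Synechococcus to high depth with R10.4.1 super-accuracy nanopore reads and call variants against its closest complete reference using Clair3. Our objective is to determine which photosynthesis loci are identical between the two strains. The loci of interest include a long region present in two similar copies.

Because Clair3 misses real SNPs in one long, variant-dense E. coli repeat pair despite comparable data, absent calls will not establish identity. For each copy, we will count bases from primary alignments reaching well into unique flanks. We will score it as identical only if ample anchored reads match throughout, as uniformly as in nearby single-copy sequence. Otherwise, we will try Medaka, which recovers the E. coli variants, with our basecaller's model, or assemble the copy with both flanks. It will be scored as unresolved until its sequence is established.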